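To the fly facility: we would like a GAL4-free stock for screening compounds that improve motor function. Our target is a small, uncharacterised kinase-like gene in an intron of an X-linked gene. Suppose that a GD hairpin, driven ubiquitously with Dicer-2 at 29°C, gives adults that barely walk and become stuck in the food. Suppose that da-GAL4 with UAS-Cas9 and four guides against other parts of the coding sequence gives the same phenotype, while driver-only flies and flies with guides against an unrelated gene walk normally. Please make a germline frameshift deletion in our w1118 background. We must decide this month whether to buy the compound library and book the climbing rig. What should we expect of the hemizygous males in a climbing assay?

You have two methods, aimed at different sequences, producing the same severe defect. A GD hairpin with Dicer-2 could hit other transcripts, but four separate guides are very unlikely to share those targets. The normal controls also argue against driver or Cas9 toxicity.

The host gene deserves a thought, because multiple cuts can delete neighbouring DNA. The unrelated guides never cut that intron, and they have different off-targets, so their harmlessness clears neither route. The hairpin would need a separate fault, but how unlikely is it that two faults would look alike? That depends on how distinctive the phenotype is. Damage to nerves, muscles, metabolism or general health can all leave a fly stuck in its food. Two unrelated injuries could easily share that endpoint.

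The knockdown also uses extra Dicer-2 and high temperature, which strengthen unintended silencing along with the intended kind. How often this misleads cannot be calculated from your crosses. Experimental results indicate that both kinds of reagent can immobilise adults when the true null moves normally, although the evidence is too thin to give a frequency.

The hemizygous males may therefore climb as well as w1118, and I would not buy the library or book the rig this month. Make the deletion, recover two independent sequenced alleles, and score the males beside matched controls in a simple tap-down test. Buy only if both alleles show a defect large enough to screen. I am unsure which result you will get, but confident that the purchase should wait for it.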